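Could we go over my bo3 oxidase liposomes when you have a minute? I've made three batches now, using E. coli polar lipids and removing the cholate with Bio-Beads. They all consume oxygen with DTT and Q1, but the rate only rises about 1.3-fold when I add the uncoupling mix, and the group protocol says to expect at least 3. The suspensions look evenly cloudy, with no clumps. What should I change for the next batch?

My first change would be more thorough cholate removal, since traces make liposomes leak protons even when they look fine. Before making more, though, run DTT and Q1 without enzyme. They consume oxygen on their own, and subtracting that background from both rates may rescue your ratio.

If it stays low, work through these:

- For residual cholate, give an existing batch two hours with fresh Bio-Beads and reassay. If that helps, use three or four additions next time, totalling about 30 mg of wet beads per mg of detergent, including one overnight at 4 °C. Keep them mixing and never let them dry.
- Too much protein also causes leaks and brings its own detergent. Try at least 100:1 lipid to protein by weight, using fresh lipid.
- The uncoupling may be incomplete. Test fresh stocks at about 1 µM valinomycin and 2 to 5 µM CCCP, with 50 mM potassium present. Rinse the chamber with ethanol and then water between runs, since carryover uncouples the next sample.

If none of that helps, extrude liposomes through a 100 nm filter, add enzyme with about 0.5% cholate, and remove the detergent on a desalting column. Assaying a colleague's good batch alongside yours will quickly show whether the preparation or the assay is at fault.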